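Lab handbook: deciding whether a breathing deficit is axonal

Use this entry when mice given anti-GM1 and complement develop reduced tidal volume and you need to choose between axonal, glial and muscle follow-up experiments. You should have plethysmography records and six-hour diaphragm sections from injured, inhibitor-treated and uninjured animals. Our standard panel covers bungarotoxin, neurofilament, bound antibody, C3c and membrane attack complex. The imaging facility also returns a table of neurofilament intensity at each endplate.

These data arise when an antibody binds neurofilament protein lying over an endplate, whether or not that protein belongs to an intact branch. Complement injury can leave the cytoskeleton in pieces that still stain. An unchanged intensity table could therefore send you after glia or muscle while the axons are damaged. Establish their condition first.

1. View pilot injured and uninjured sections together, and fix criteria with example images. The evidence for persistent fragments is narrow, so repeat this whenever the antibody, strain, dose or timing changes.
2. Code the slides and select at least 100 endplates per mouse using only bungarotoxin. This keeps empty endplates in the sample and expectations out of the scores.
3. Label terminals normal when branches are continuous and distinct, fragmented when they form separate pieces or spots, and absent when nothing exceeds background. Treat even brilliant, widespread fragments as injured, because accepting them as normal recreates the error in the intensity table. This step matters most.
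4. Trace each gap through the stack, using uninjured tissue as your standard. Flattened images can mask real breaks, and the section edge can produce false ones.
5. Work out 100 × normal / (normal + fragmented + absent) per mouse, since the animal is the independent unit. Record every category to distinguish breakage from loss, and keep intensity secondary.
6. Require overwhelmingly normal uninjured samples and agreement from another blinded reader. Failure suggests a problem with processing or criteria.
7. Confirm similar antibody deposition in the injured and inhibitor-treated groups, because unequal binding can imitate protection. Then compare percentage normal with C3c, membrane attack complex and tidal volume.

Pursue axonal experiments if percentage normal falls where complement is deposited and breathing is impaired, even when intensity holds steady. If branches remain continuous, give other explanations more weight. Fragmentation neither excludes additional injury elsewhere nor shows that denervation will be permanent.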